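An immunologist would naturally assume that a peptide needs little beyond the core that sits in MHC class II, the molecule displaying it to T cells. Yet I read that leaving only two residues before the core can weaken stimulation, possibly because more distant ones steady the binding. Apparently the recognised business end of a molecule can depend on its flanks.

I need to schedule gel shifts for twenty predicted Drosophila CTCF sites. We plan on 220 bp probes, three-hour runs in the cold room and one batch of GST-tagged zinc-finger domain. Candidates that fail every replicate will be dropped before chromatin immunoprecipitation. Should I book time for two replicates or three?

Every replicate would use the same shortened molecule, and whatever support is lost by trimming is lost each time. My fingers correspond to the peptide's core, and the remainder of CTCF to its flanks. Three blank lanes could agree perfectly and still cost me a real site.

The isolated fingers do fail to shift some sites that full-length fly CTCF binds, although nobody knows whether contacts or folding are responsible. With the peptide, keeping four flanking residues is a reasonable default, but I know of no equivalent short extension here. So I'll first book time to make full-length GST-CTCF in E. coli and verify that it is intact. The replicates will go on titrations of that protein, beginning at 0.2 µg. A fingers-only negative stays undecided, and I'll drop a candidate only if it never shifts in a full-length series that shifts my known site.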